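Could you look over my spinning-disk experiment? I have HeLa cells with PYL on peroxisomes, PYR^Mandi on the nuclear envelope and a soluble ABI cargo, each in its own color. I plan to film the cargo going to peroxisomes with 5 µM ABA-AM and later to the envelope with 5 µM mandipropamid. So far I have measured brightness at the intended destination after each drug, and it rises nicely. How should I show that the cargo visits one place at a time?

Lower the ABA-AM, and measure both destinations throughout. PYR^Mandi descends from an ABA receptor and still responds weakly to micromolar ABA-AM, even with PYL competing. Your first addition will probably send some cargo to the envelope, which a peroxisome measurement cannot reveal. I would expect no matching effect of mandipropamid on PYL.

1. In separate dishes, give vehicle or 5 µM of either drug, and score both structures. Then run a descending ABA-AM series that includes 200 nM. There, expect stray binding below about 10%, with PYL recruitment in roughly ten minutes.
2. Faint recruitment can hide under cytosolic fluorescence, so borrow a spectral scanning confocal for a binding check. Perform raster spectral image correlation spectroscopy on unanchored versions of all three proteins, in cells where their intensities differ by no more than threefold.
3. Divide each pair's cross-correlation amplitude by each of its two autocorrelation amplitudes, and keep the larger ratio.
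4. Fit the cross-correlation with a diffusion model. A weak interaction yields plausible parameters, whereas noise that gives no meaningful fit counts as zero.
5. Convert the ratios to efficiencies by subtracting that day's unlinked-fluorophore reading and scaling to that day's tandem fusions.
6. Take a dose that moves enough cargo with a leak you can accept. Equal doses need not recruit equally, and ABA-AM is likely to be the weaker drug.
7. Back on the spinning disk, compare cargo colocalization with both anchors before and after every addition. Begin with 200 nM ABA-AM, release the cargo with 20 µM of the antagonist PANMe, and finish with 200 nM mandipropamid.

These concentrations come from modest evidence in COS-7 cells, so your HeLa cells may need others. If the envelope brightens after the first addition, reduce ABA-AM further before making the final movies.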